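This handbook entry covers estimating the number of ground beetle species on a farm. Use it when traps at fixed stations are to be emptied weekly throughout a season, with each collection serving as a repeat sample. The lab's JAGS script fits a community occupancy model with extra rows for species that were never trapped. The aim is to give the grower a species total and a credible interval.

1. Plot the species accumulation curve, because a plateau suggests little was missed. Simulated communities fitted in JAGS under a Beta(0.001, 1) inclusion prior have their poorest richness R-hats when the list is almost full, and a season's trapping might behave likewise.

2. If richness R-hat remains higher than 1.1, view each chain. Do not simply order more trapping or iterations, since in those simulations the problem arises with ample data and can persist through long runs.

3. Check the community-level occupancy and detection parameters by themselves. This shows whether the difficulty extends beyond richness.

4. Alongside chains starting with the extra rows excluded, run one starting with them included. Use the same burn-in so that the comparison is fair.

5. Count each chain's draws at each total, because pooling conceals disagreement.

6. Give the distribution and R-hat if step 3 passes and all chains sit near the trapped count with only passing excursions.

7. If chains occupy different totals for long periods or vary with their starts, the interval is untrustworthy. Record the sticking and send the grower the list of trapped species.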